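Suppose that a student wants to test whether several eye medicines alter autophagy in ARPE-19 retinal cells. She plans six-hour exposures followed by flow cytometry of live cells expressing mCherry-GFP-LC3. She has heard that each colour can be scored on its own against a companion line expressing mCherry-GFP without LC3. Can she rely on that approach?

A cytometer sums the fluorescence remaining in each cell, and lysosomal activity can reduce both colours. In MCF-7 cells, six hours of starvation lowers mCherry nearly as much as GFP, and both losses depend largely on lysosomal acidification. Several drugs also shift the colours together. Read by ratio alone, an active medicine can therefore seem inert.

Separate scoring preserves shared changes as a matter of arithmetic. The companion line is a serviceable correction for nonspecific effects, to the extent that these act alike on both constructs. For each colour, express the treated mean as a fraction of its matched control, divide the LC3 fraction by the identically treated companion's fraction, and subtract from one. Scores above zero indicate loss.

Whether retinal cells need this must be established locally, as laboratories disagree about how stable mCherry is. The student should measure fed and starved cells at six hours, with and without 0.1 μM bafilomycin A1. If red is constant, she can use the ratio while reviewing both channels for each medicine. If a bafilomycin-sensitive red loss flattens the ratio, she should make the companion line and adopt separate scores.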